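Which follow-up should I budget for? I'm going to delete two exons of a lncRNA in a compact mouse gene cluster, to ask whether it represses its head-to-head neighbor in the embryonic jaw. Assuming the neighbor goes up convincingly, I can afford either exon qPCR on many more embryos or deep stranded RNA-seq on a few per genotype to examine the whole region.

Most people would add embryos and run qPCR, but that only measures the same ambiguous increase more precisely. An exon amplicon detects any RNA passing through it, including one created by your deletion. In mice missing two Hotair exons, a normally short transcript stretches to the divergent gene Hoxc11, so your layout is worth checking.

Use jaws matched for stage, dissection and background around the locus, and prefer ribosomal depletion to polyA selection. Display uniquely mapped reads by strand across both flanking genes. Look hardest at weak wild-type RNAs that enter the segment you're deleting and end there. Do they carry on in mutants? Quantify that in shared windows between the breakpoints and the neighbors. Then check continuity by de novo assembly and strand-specific RT-PCR.

A sensitive search that finds nothing makes readthrough unlikely. A mutant-only transcript reaching the neighbor is a possible cause of the increase, which you should then describe as an effect of the allele without claiming repression. Spend the money on the stranded sequencing.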